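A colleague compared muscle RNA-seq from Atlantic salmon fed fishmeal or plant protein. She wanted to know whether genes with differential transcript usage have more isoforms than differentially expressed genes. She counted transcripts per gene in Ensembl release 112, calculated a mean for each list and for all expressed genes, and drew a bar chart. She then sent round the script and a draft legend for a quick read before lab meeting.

The counting is fine, but the chart assumes that every count is exact. This annotation ends at ten transcripts per gene, possibly because of a pipeline limit. A gene listed with ten may therefore have had others left out, which would tend to flatten the contrast between her bars.

The main revision is to separate those genes. She should confirm the endpoint in the complete annotation, print the percentage at ten beside each bar, and recalculate all the means without them, the background's included. Her legend must say that the bars cover only genes below ten. It should not call them corrected, since removing ambiguous values also pushes the means down. Her original diet analyses need no change.

The usage list also needs its own background of genes that passed the usage filters. Single-isoform genes can never enter that list, so part of any gap is built in.

For significance, she should use an expression-stratified permutation Wilcoxon test, both without the ceiling genes and with them sharing the highest rank, and disclose any change in the conclusion.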